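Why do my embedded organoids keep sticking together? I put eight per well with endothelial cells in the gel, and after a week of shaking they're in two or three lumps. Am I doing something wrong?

Probably not. Organoids and soft gel fuse readily on contact, and an orbital shaker gathers everything in the middle of the well. The surest fix is one embedded organoid per well in a low-attachment 24-well plate, with 0.5 to 1 mL of medium. That also keeps each one separately trackable.

If you'd rather keep them together, look at the wells a day or two after embedding to see which problem you have:

- If separate drops are huddling in the centre, reduce to three or four per well of a six-well plate in about 3 mL. Try 80 to 90 rpm, adjusting for your shaker until they circulate without fraying.
- If the drops are soft or ragged, remove carried-over medium before embedding, keep the matrix at 70% or more, and let it set for 20 to 30 minutes at 37°C.
- If organoids share one gel, they can meet as they grow and the cells contract it. Give each its own 20 to 30 µL drop, with the organoid centred.

At each feed, separate any touching drops with a gentle puff from a wide-bore tip, which is easy for the first day or so. I'd leave firmly fused lumps alone, as pulling them apart tears the tissue and vessels. They're still useful for trying out stains, but leave them out of size and vessel measurements.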